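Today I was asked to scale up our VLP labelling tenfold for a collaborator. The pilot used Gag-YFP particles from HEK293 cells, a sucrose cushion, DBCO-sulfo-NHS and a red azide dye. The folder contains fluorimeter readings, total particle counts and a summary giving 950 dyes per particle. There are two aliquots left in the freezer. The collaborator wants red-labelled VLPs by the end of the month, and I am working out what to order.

Set up a mock transfection first, and see whether its extracellular vesicles can account for the pilot's dye. Our cushion collects vesicles too, and coming from the same cells doesn't make them equally reactive. I could have 950 dyes on average with only around 5% of VLPs detectably red.

One aliquot will give me the vesicle fraction, f = 1 − YFP count/scatter count, and the mean load M, corrected against a fresh no-DBCO control. I'll label the mock vesicles with culture history, vesicle concentration and reaction conditions matched, to get their load E. What remains for each VLP is (M − fE)/(1 − f), with replicate errors propagated.

That relies on the mock vesicles being representative, so the second aliquot goes under the confocal. I want the fraction of YFP spots with a red peak within 200 nm, plus their brightness, bearing in mind that tens of dyes could go unseen.

If both say vesicles, I'll hold the order and offer the collaborator labelled vesicles or an attempt at genetic display.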